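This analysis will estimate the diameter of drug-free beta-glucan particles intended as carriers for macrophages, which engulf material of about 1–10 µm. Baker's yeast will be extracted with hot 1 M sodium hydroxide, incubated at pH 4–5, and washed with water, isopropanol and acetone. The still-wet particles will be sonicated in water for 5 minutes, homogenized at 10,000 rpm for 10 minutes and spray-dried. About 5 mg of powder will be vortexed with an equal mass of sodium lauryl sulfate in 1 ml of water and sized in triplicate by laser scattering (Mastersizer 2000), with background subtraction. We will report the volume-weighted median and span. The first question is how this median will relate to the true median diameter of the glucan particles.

The measured median should be a reasonable estimate of the true volume-weighted median of the hydrated particles. We expect a few micrometres, roughly the size of the yeast cells from which the shells came.

Clumps formed during drying could inflate the result, but they would have to survive resuspension and hold a substantial share of the total volume to move the median far. The preparation works against this. Sonication and homogenization separate the shells while they are still wet, and rapid spray-drying avoids the hard cake that forms during bulk drying. The powder is then vortexed in 0.5% sodium lauryl sulfate, which wets it and helps loose clusters separate, before dilution and stirring in the instrument. A few remaining clusters would mainly extend the coarse tail and widen the span.

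We will therefore report the median as the equivalent-sphere diameter in water, averaged over the three measurements, with span calculated as (D90 − D10)/D50. A median within 1–10 µm will indicate a size suitable for macrophage uptake.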